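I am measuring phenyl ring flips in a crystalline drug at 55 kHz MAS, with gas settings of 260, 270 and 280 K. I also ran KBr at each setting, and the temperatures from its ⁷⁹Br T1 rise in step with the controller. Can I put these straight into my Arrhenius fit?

Not yet. Near room temperature, T1 can exaggerate the span by half while tracking the controller, and can sit about 10 K from KBr's shift thermometer. Measure that shift too (−0.025 ppm/K, drift-corrected, anchored at a known temperature under slow spinning).

Then run sealed neat methanol with identical spinning, flows and settings: T = 409.0 − 36.54Δ − 21.85Δ², with Δ the peak separation in ppm (valid for 180–330 K). Use methanol's scale if another method matches its span within 1–2 K. Otherwise, report fits on every scale. Labs' experiences differ, so check your own probe.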